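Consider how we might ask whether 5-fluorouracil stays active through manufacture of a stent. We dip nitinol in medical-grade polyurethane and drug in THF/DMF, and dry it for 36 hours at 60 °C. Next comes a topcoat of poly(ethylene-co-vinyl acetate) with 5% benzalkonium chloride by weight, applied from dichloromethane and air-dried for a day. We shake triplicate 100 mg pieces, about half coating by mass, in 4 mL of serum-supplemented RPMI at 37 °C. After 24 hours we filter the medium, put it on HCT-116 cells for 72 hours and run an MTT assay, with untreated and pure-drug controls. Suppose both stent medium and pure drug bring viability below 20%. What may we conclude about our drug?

The MTT assay measures the metabolic activity of surviving cells, so it responds to anything toxic that leaves the stent. Our topcoat contains benzalkonium chloride, a water-soluble cationic surfactant that disrupts membranes and kills cultured cells at roughly a few to ten micrograms per millilitre. Each piece carries about 50 mg of coating. If even half is topcoat, we have over 1 mg of surfactant, or roughly 300 µg/mL on complete release into 4 mL. A few per cent of that could kill the cells, and it sits in the outermost layer. Serum will bind some, but we cannot count on that or on filtration to remove enough.

We therefore cannot conclude that our 5-fluorouracil stayed active, because a stent with inactive drug could well give the same result. The pure-drug control shows only that the cells are sensitive. We need identically coated drug-free stents, and ideally drug-loaded ones without benzalkonium chloride. We can then measure released drug by HPLC and compare dilutions of the extract with pure drug at matched concentrations.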